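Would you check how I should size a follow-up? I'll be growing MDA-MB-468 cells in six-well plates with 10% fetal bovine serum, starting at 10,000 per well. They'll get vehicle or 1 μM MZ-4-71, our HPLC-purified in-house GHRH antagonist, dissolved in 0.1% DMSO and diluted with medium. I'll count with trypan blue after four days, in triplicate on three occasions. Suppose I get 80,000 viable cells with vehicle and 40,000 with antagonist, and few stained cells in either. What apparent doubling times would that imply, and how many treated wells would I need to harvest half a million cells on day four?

Let's follow the cells from seeding to the tube. We plate 10,000, and some may fail to attach or lag before dividing, which is why our doubling times are apparent. Vehicle wells increase eightfold, giving three doublings in 96 hours, while treated wells increase fourfold, giving two. Both remain far below confluence.

Could some cells be disappearing through toxicity from the peptide or solvent? Dead cells can detach and be rinsed away before staining, so few blue cells doesn't fully exclude that. But DMSO is at most 0.1% and matched by the vehicle, and purified peptide at 1 μM should carry too little residual reagent to halve growth. Even an effect unrelated to GHRH receptors would change only our explanation, since we are sizing from the measured yield.

At harvest, some cells stay on the plastic or leave with the supernatant. Our 40,000 already reflects the losses before counting, so we need allow only for extra washes and transfers, roughly 10–20%.

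We get apparent doubling times of 32 hours with vehicle and 48 hours with antagonist. Half a million divided by 40,000 is 12.5, so we need at least 13 treated wells. Three full plates would give about 720,000 cells, a comfortable margin.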